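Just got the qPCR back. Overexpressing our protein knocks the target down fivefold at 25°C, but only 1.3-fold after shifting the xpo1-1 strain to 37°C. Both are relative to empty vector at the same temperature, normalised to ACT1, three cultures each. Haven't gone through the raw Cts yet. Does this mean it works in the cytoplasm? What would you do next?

It fits cytoplasmic action, but doesn't show it yet. The block may have lowered the empty-vector target so far that there's little left to repress, since the nuclear exosome can degrade retained RNA.

- Start with the raw Cts. See whether the empty-vector target fell at 37°C, whether it approaches the no-RT signal, and whether ACT1 moved.
- Rerun the RNA with random priming and SCR1 as the reference, since ACT1 also needs exporting.
- Repeat at 0, 15, 30 and 60 minutes alongside an XPO1 wild type to test heat alone, and blot for your protein.

If the effect holds, confirm it in mex67-5 or by single-molecule FISH. If blocking export depletes the target, try mex67-5 rrp6Δ. Rescue varies, so check that the empty-vector level recovers before judging repression. Xpo1 mainly exports proteins, so xpo1-1 might simply be trapping your protein in the nucleus, which a GFP tag would reveal.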